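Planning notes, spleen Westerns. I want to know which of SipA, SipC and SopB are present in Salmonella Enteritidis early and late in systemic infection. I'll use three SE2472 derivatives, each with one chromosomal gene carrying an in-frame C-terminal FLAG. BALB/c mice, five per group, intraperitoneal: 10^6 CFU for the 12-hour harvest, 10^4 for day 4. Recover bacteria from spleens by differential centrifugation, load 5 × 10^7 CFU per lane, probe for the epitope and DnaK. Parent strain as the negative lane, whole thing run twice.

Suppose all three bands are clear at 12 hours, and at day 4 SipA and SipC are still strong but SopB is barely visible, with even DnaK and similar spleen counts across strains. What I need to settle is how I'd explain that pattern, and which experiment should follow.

Even DnaK argues against underloading, and the clear 12-hour band shows that tagged SopB can be made and detected. Could the tag have weakened that strain enough to make its day 4 population abnormal? That would need a sizeable fitness defect, which should show up as lower spleen counts after four days of growth. The counts are similar, FLAG is only eight residues, and it sits away from the N-terminal secretion signal in a gene under its own promoter. I'm also comparing the same construct at both times, so tag damage is an unlikely explanation.

The drop is selective, which argues against a general loss of SPI-1 effectors. SipA and SipC come from one operon within SPI-1, whereas sopB lies in SPI-5, so their output could diverge despite shared regulators. My blot measures protein remaining with the bacteria, and that depends on synthesis, breakdown and export.

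My reading is that all three are present early, and that by day 4 the bacteria retain SipA and SipC but hold much less SopB, most simply because its expression has been turned down. This suggests a mainly early role for SopB without proving one. Next I'll run RT-qPCR for all three genes on spleens at both times, normalised to stable bacterial reference transcripts. A selective fall in sopB RNA would support downregulation, while steady RNA would point to reduced translation, faster turnover or greater secretion.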